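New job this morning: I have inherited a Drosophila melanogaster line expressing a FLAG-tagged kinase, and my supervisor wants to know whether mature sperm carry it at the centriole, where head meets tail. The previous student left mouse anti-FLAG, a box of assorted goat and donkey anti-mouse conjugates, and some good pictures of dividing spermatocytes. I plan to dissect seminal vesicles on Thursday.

That box offers less choice than it seems, since everything in it is whole IgG. Most such conjugates stain the mature sperm's centriolar region without a primary, which I could mistake for kinase. I'll get anti-mouse VHH from alpaca or anti-mouse IgY from chicken instead. These appear clean here, though few have been tried, so mine must leave the nuclear base dark when used alone at identical settings. I'll judge that on mature sperm, because spermatocytes can hide the problem. Fully stained sperm from untagged flies will show whether anti-FLAG itself sticks.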